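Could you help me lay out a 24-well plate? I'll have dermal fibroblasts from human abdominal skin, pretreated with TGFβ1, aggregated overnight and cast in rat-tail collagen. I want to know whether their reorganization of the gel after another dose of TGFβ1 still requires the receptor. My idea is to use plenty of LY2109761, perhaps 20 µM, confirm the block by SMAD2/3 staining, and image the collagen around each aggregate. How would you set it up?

Spend the plate on several doses. In these cells, 20 µM LY2109761 itself induces remodeling through MEK–ERK, even without added TGFβ. SMAD stays off and the cells stay viable, so your design would make a receptor-dependent response look independent.

1. Use five treatments: vehicle and about 20, 6.7, 2.2 and 0.74 µM inhibitor. Keep DMSO equal and no higher than 0.2%.

2. Run each with and without TGFβ1. Duplicates will fill 20 wells, leaving four for SMAD staining.

3. Give the inhibitor a 90-minute head start on TGFβ1, and image the collagen at 72 hours.

4. Score remodeling dose by dose. Expect suppression near 2 µM and its loss at the top. Remodeling above vehicle in wells without TGFβ1 shows stimulation by the drug.

5. If no dose suppresses, verify the SMAD block and extend the range.

The turn comes at around 10 µM, too approximately for that to serve as a ceiling. Use 2 µM for your receptor test, and measure the completeness of suppression against vehicle.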